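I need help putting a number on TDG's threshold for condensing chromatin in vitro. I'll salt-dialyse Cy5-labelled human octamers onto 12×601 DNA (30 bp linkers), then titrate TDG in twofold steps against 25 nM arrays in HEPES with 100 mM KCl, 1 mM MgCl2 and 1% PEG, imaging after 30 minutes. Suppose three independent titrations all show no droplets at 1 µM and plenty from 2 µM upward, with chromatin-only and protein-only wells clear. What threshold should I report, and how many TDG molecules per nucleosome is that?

The calculation starts with the nucleosome concentration. Each array carries 12 positioning sites, so 25 nM arrays correspond to 300 nM nucleosomes when fully loaded. At 1 µM TDG, the ratio is 1,000/300, or about 3.3 molecules per nucleosome. At 2 µM, it is about 6.7. Twofold steps locate the transition between those points, and three matching titrations make that bracket reproducible without narrowing it.

One possible concern is that nucleosome arrays can condense by themselves in salt and magnesium, while PEG can promote protein-only droplets. Either would have to occur in this buffer to undermine the reading. The chromatin-only and protein-only wells are clear, so the droplets require both components.

Another is that 601 DNA gives unusually stable, evenly spaced nucleosomes. Natural sequences and irregular spacing could shift the boundary by changing array packing and the linker DNA available to TDG. That would matter for a claim about native chromatin, but it introduces no error into a threshold measured for this defined substrate. Slight underloading would also matter little: with 11 nucleosomes per array, the ratio at 2 µM would be 7.3, which still rounds to seven.

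The threshold should be reported as lying between 1 and 2 µM TDG, with 2 µM the lowest tested concentration giving droplets. That is about seven TDG molecules per nucleosome, or 80 per array, with the transition bracketed between roughly three and seven per nucleosome. These are input ratios and do not measure binding stoichiometry or droplet composition. The figure should be quoted with its conditions: 25 nM 12×601 arrays with 30 bp linkers, in HEPES with 100 mM KCl, 1 mM MgCl2 and 1% PEG, scored at 30 minutes.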